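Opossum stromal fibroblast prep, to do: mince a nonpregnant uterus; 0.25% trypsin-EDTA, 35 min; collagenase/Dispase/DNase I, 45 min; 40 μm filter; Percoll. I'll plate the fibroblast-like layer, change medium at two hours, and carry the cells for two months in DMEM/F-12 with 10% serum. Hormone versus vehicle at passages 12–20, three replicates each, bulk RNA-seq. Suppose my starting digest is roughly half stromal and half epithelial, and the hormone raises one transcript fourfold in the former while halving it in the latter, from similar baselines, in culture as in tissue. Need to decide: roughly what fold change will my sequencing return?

The detail that matters is that I sequence at passages 12–20, long after the half-epithelial digest. If that starting mixture persisted, with similar RNA per cell, I would see (4 + 0.5)/2, or about 2.25-fold. Could enough epithelium survive to pull the result that way?

Every step selects against it. The 40 μm filter holds back glands and epithelial sheets, Percoll enriches the stromal fraction, and the two-hour medium change removes cells that attach slowly. Any remaining primary epithelial cells grow poorly on plastic in ordinary serum medium and tolerate repeated passaging badly, while fibroblasts keep expanding. After two months they should be a negligible fraction. Even a pessimistic 5% contribution to baseline RNA would give 0.95 × 4 + 0.05 × 0.5, or about 3.8-fold, a difference I could hardly resolve with three replicates.

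The cultures will be essentially stromal, so the sequencing should return roughly a fourfold increase, or a log2 fold change of about 2.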